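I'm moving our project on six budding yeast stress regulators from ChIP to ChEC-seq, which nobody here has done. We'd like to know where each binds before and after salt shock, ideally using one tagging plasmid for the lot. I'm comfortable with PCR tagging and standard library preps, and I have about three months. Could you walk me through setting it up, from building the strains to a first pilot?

I'd tag all six with one C-terminal 3×FLAG-MNase cassette, such as pGZ108 from Addgene. Keep its 33-residue linker, which is mostly the FLAG tag. A short linker can abolish cutting for some factors, probably because MNase can't reach the DNA.

1. In weeks 1 to 4, verify two clones each by junction sequencing, blotting and salt response. Also build Reb1-MNase as a positive control and nuclear free MNase for background. Tag any impaired factor at its N terminus.
2. In weeks 5 and 6, pilot one factor plus controls. Grow 50 ml to OD600 0.5 to 0.7, with and without 0.4 M NaCl for five minutes.
3. Harvest and wash quickly in 15 mM Tris pH 7.5, 80 mM KCl, 0.1 mM EGTA, 0.2 mM spermine, 0.5 mM spermidine and EDTA-free protease inhibitors. Stress-induced binding can reverse within minutes.
4. Permeabilize in 600 µl with 0.1% digitonin for five minutes at 30 °C. Take a zero sample, add calcium to 2 mM, and stop aliquots at 30, 60 and 300 seconds in excess EDTA and EGTA with SDS.
5. Digest with proteinase K, phenol-extract, treat with RNase and check a gel. Reb1 should smear, though sparse binders may not.
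6. Remove large DNA with beads, prepare libraries preserving short inserts, and sequence three to five million pairs each. Call sites from the 30 second sample. Validate late peaks with poor motifs independently, since they may be nonspecific cuts even when above free MNase.

Scale up in triplicate once known targets stand above free MNase. Run that control in both conditions, because salt changes accessibility.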